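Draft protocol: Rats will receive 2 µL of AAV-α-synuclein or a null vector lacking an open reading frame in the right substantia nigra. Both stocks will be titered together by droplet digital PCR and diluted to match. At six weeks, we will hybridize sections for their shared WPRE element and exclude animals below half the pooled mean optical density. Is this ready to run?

Comments: Mismatched titers would be the usual objection, but measuring both stocks together by droplet digital PCR answers it.

My concern is that one cutoff is applied to a signal that the groups may process differently. Whenever cells must work to produce a readout, a change in that work passes for a change in the quantity of interest. In yeast, DTT can seem a weak trigger of organelle recycling, probably because it inhibits the tag cleavage used to report it.

Your readout needs RNA to accumulate, and RNA without a reading frame is probably retained in the nucleus or degraded sooner. Expect weak puncta from the null and filled cells from α-synuclein, a gap that even neuron loss need not close. Your rule would preferentially discard well-injected controls. Revise it first:

1. Delete the shared cutoff, and state that faint null labeling is compatible with equal delivery.
2. Set detection to capture isolated puncta, using pilot and uninjected sections.
3. Score the fraction of the nigra lying within the labeled territory, and investigate absent or misplaced labeling.
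4. To quantify delivery, assay tissue vector DNA before degeneration starts.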